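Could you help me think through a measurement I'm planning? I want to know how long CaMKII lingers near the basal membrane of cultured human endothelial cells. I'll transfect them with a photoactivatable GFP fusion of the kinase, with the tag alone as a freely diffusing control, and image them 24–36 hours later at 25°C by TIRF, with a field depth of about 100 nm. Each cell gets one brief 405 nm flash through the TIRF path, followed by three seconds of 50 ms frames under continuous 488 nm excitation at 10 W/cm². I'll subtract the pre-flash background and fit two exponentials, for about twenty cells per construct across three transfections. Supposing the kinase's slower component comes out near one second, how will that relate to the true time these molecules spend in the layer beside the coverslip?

Let's start with what else could remove signal. The 488 nm light bleaches as well as excites, and the measured rate is the departure rate plus the bleaching rate. At 10 W/cm², we deliver about 2.5 × 10¹⁹ photons per square centimetre per second, giving each GFP a few thousand excitations per second. With a bleaching yield near one in 100,000, we get a rough lifetime of tens of seconds. To dominate a one-second decay, bleaching would need to be over ten times faster. We can confirm this by halving the power.

Next, could the tag or coverslip hold the kinase there? The glass lies outside the membrane, so it cannot bind cytosolic protein. The tag alone should leave a 100 nm layer within milliseconds, and even the large kinase holoenzyme should diffuse out within about a frame. Tag stickiness would show in our control. The brief flash ends before we follow the decay, and 488 nm light activates very little new GFP.

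So we can read one second as a good estimate of the slower population's residence time near the coverslip, probably shortened by only a few percent to roughly ten percent through bleaching. It describes the tagged kinase at 25°C and can include rebinding within the layer.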